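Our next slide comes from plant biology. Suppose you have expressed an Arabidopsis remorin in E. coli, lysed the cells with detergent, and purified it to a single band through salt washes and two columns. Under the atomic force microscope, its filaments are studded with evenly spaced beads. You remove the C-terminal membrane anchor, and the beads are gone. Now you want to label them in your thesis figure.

Test both proteins for lipid before you write that label. Make chloroform and methanol extracts, include a buffer blank, and run thin-layer chromatography beside bacterial phospholipid and detergent standards.

Why bother? An anchor may hold bacterial lipid throughout purification, and your gel won't show it. Think of coats on a row of pegs. The coats are evenly spaced, and removing the pegs removes them too. Your deletion therefore fits either explanation. The evidence for such lipid beads is still indirect, so let chemistry guide you. Favor protein if sensitive assays are negative and the beads stay anchor-sized.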